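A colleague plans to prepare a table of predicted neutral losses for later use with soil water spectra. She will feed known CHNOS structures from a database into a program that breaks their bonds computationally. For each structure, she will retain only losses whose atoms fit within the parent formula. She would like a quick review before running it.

Filtering by formula is a concern with measured dissolved organic matter spectra, where, on slim evidence, some CHNOS-assigned precursors match losses containing P, Cl or F. There the filter removes reasons to question an assignment. Her parents, however, are known structures fragmented in a computer. There is no measured peak that could be mixed, wrongly assigned or matched by accident, and a structure cannot shed atoms it doesn't have. Her restriction is correct, and she should run the job as planned.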